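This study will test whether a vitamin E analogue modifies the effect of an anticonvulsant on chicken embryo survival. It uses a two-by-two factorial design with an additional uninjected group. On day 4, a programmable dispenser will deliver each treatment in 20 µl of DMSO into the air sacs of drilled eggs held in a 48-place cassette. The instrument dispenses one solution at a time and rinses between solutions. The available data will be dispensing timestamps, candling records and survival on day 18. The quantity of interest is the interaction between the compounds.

An interaction estimated from full cassettes could reflect the dispensing schedule. Each combination would wait upright for a different period, and a few minutes reportedly suffices to increase mortality, probably because the embryo floats beneath the pooled solvent.

The dispenser will therefore receive one egg per cycle. That egg will be dosed onto its intact inner membrane, sealed and laid horizontally within seconds, before another is loaded. Rinsing will take place with the holder empty. Treatments will be randomised and interleaved, and incubation will continue horizontally in randomly allocated positions.

Because the concern has not been tested under controlled conditions, we will assume no particular penalty per minute. A preliminary vehicle and uninjected run will check the procedure. Vehicle mortality well beyond a tenth will prompt checks of delay and membrane damage, followed by a volume reduction if needed.

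Survival will be analysed by logistic regression on both compounds and their product term. We will summarise dosing-to-horizontal intervals by group and repeat the fit without delayed eggs. Any conclusion of no effect will require tissue evidence of uptake.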